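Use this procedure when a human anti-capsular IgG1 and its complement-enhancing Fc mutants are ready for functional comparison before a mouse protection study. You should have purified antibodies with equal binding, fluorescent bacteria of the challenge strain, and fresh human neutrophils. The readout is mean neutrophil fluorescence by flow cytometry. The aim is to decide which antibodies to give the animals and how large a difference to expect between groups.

1. Prepare 2.5% serum from the intended mouse strain and, separately, 2.5% human serum depleted of IgG and IgM. This step matters most, because human serum alone can underrate the wild type and overstate a mutant's benefit in mice. This little mouse serum normally suffices with human neutrophils.
2. For each serum, include no antibody, irrelevant IgG1, and every candidate with heat-inactivated serum (56°C, 30 minutes). These distinguish background from complement-dependent uptake.
3. Titrate twofold from 8 µg/mL. Opsonize for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Confirm internalization by confocal microscopy, since attached bacteria also fluoresce.
4. Within each serum, calculate the advantage as wild-type concentration divided by mutant concentration at equal uptake. Report a lower bound if the wild type never reaches that level.
5. Choose for mice from the mouse curves, since that complement matches the recipient. Judge clinical promise from human curves, confirming finalists in 5% normal human serum.
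6. Test the parent in mice at equal and triple doses, because this guidance rests on one antibody family. Measure bacteremia and survival, analyzing the sexes separately because protection may differ.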